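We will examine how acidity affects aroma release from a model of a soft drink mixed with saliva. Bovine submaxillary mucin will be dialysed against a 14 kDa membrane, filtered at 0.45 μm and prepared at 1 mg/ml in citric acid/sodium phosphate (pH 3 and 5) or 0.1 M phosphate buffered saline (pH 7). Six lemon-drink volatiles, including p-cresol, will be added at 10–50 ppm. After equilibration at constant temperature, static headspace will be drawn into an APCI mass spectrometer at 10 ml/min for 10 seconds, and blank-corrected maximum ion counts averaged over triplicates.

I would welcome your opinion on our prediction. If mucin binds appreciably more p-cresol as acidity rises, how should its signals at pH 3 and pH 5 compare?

At equilibrium, the headspace signal follows the concentration of free, neutral p-cresol in solution. A pH change could alter this without any binding if it ionised the compound, but p-cresol has a pKa of about 10 and is essentially all neutral at both pH 3 and pH 5. The two citrate/phosphate mixtures differ somewhat in ionic strength, although the resulting salting-out difference should be roughly a few percent, which is small beside appreciable binding. Sampling is identical and withdraws only about 1.7 ml of gas.

With the same amount added, greater binding leaves less p-cresol free to enter the headspace, so its signal should be lower at pH 3 than at pH 5.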